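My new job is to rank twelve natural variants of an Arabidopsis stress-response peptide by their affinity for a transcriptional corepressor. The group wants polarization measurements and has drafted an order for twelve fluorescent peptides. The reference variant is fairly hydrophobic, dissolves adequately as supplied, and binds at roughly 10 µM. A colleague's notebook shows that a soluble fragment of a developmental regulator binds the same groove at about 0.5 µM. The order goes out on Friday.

I should label only the regulator fragment and buy all twelve variants unlabeled. A dye could push these hydrophobic peptides out of solution, even at a distance from the motif. Their weak binding would also require around a hundred micromolar corepressor to approach saturation in each direct titration. One tighter tracer lets me measure them all by displacement.

I will keep the fragment boundaries from the notebook. I cannot be sure that it tolerates a dye, so I will check solubility before measuring its Kd. Total protein then follows from Kd × f/(1 − f) + f × L. With bound fraction f at 0.5, tracer L at 20 nM and an unchanged Kd, that comes to 0.51 µM.

The reference variant goes first, up to about 200 µM if it stays dissolved. I need a sigmoidal fall toward free-tracer polarization before trusting the setup. Then I will titrate the others and fit the full competitive equilibrium, since IC50 values overstate inhibition constants. Calorimetry on a few variants will check the ranking without labels.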